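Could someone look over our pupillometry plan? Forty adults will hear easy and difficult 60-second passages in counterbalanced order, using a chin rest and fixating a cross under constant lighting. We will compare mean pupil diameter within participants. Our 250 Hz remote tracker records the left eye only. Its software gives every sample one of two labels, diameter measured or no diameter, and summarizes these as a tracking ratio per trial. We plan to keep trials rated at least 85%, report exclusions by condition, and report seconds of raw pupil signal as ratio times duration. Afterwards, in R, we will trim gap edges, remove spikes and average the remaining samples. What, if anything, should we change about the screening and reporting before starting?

A 60-second passage at 250 Hz gives 15,000 samples. At your threshold, at least 12,750 must carry a diameter, which corresponds to 51 seconds. The question is whether the software's ratio really counts what that arithmetic needs.

Tracking ratios often describe gaze position, and they can mislead a pupil study if they combine two eyes or count recognized blinks as successful tracking. Your tracker records one eye and has just two labels, both about diameter. There is no second eye or third category to inflate the figure. At a fixed sampling rate, ratio times duration therefore gives the time for which a diameter was recorded.

Some of those diameters will be poor, particularly when the eyelid partly covers the pupil. Trimming gap edges and removing spikes will leave fewer seconds than you reported. But you call the quantity raw pupil signal, which is accurate, and you clean it before averaging.

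Could the threshold be too strict? It allows nine missing seconds per trial. Twenty blinks lasting a fifth of a second each would use only four, so ordinary blinking should usually pass. Could it be too lenient? Even after trimming, a retained trial should generally have ample data for a one-minute mean.

Difficulty might change blinking and cause more exclusions in one condition. Your reporting by condition will reveal that imbalance if it occurs. The chin rest and fixation cross limit viewing-angle errors, constant lighting limits light responses, and counterbalancing spreads fatigue across conditions. Recording only the left eye is adequate because healthy pupils change size together.

I would start with the screening and reporting as written, keeping the 85% threshold and the description of those seconds as raw signal. I am quite confident in this, because the software counts the same thing you intend to report.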